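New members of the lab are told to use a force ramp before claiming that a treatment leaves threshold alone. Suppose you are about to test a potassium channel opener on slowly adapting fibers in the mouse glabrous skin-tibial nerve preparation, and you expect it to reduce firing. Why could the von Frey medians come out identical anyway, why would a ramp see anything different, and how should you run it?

In these recordings, firing can fall while the median filament threshold stays exactly the same. Filaments offer only certain forces, so medians can tie even when thresholds differ. A ramp does detect threshold increases in slowly adapting C, Aδ and Aβ fibers in this skin.

Why the methods might disagree is unsettled, since the evidence is a small set of mouse observations rather than a matched comparison. Threshold depends on contact area and loading rate, so the ramp may benefit from its unbroken force range or from more even loading under its broad tip. A treatment could also simply be too weak to move threshold. In each case, the ramp's confidence interval tells you how large a shift remains plausible.

1. Define a meaningful threshold shift in advance, so the data cannot influence your standard.
2. Hold the tissue in oxygenated buffer at 32 ± 0.5°C and pH 7.45 ± 0.05, because bath conditions affect excitability.
3. Locate a single receptive field with a blunt glass probe, so you know where to center the stimulator.
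4. Assign the fiber by conduction velocity: C below 1.2 m/s, Aδ from 1.2 to 10, and Aβ above 10. The classes differ in sensitivity and need separate comparisons.
5. Record a 2-minute baseline to reveal spontaneous activity.
6. With a flat, circular 0.8 mm tip, ramp under feedback from 0 to 100 mN over 10 seconds. Log the force at the first spike. This is the key step, because it gives a threshold that is not restricted to filament values.
7. Deliver 2, 5, 10, 20, 40, 100 and 150 mN for 10 seconds each, resting 1 minute between them for recovery. These measure firing separately.
8. Calculate the opener-minus-control threshold difference with a confidence interval, since nonsignificance cannot show equivalence. Report any loss of firing, and enter threshold as preserved only if the interval excludes the shift defined in step 1.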